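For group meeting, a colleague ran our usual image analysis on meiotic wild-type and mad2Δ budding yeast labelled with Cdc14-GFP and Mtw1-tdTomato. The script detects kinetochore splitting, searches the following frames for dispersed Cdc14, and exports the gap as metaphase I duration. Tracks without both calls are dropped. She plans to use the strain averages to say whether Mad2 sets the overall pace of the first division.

Review: The script assumes an order that this mutant often breaks. In mad2Δ and mad1Δ, though not mad3Δ, Cdc14 frequently leaves the nucleolus ahead of splitting. A forward search may give such cells a tiny duration, pick up a later release, or drop them altogether.

She should first search whole tracks, including the rejected ones, and plot release time minus splitting time per cell. Negative values expose the reversal, and those cells belong in the dataset.

The durations need new movies with Rec8-GFP in place of tagged Cdc14, because bulk cohesin loss still accompanies anaphase I in mad2Δ. The script should detect the start of an abrupt, persistent Rec8 decline while allowing for signal left near centromeres. She should tune it against poleward separation in each strain and then lock a single setting.

Her question about overall pace also requires the preceding stage, which takes longer without Mad2. She should therefore present kinetochore reclustering to splitting, splitting to Rec8 loss, and the total. Metaphase alone would show the acceleration and conceal the delay.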